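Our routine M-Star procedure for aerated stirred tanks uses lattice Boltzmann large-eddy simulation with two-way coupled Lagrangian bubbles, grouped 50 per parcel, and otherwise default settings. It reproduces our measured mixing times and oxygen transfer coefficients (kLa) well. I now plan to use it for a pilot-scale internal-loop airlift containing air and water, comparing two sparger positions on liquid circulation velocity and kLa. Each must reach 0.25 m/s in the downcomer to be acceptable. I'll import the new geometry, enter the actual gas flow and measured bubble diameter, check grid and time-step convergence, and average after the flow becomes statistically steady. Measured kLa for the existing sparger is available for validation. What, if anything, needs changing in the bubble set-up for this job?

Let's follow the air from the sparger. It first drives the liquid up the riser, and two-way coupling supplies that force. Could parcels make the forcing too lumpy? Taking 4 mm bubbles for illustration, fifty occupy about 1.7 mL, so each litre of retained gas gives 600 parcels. That's plenty of points to push from, but does each push as hard as the fifty bubbles it stands for? Switching on two-way coupling doesn't guarantee it. Your tanks would scarcely have tested this, because the impeller moved the liquid. In the airlift the bubbles are the only motor, so any shortfall goes straight into the velocity you're judging.

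Physics won't tell us what the programmers chose, so here I depend on what a small amount of testing with the code has found. M-Star has defaulted to scaling a parcel's force by the square root of its bubble count, giving about seven bubbles' worth from fifty. Circulation in a pilot airlift then tends to come out near half the individually tracked value, with kLa almost unchanged, as the gas lingers and offers more area. You could match your measurement on a converged grid and still wrongly reject both spargers.

So I'd find the third-law coupling exponent in your installation and make it 1, leaving the parcels at fifty. Before comparing positions, run the existing sparger once with single bubbles and see that the mean downcomer velocities agree. That tests the force transfer in a way kLa can't, and then you can apply the 0.25 m/s threshold.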